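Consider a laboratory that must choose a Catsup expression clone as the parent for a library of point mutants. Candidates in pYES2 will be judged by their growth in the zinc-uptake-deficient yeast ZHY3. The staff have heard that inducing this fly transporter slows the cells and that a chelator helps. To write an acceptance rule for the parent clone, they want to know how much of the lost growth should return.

Compare each clone's own growth on induction plates with and without 20 µM TPEN, spotting empty vector alongside and including a 3 mM ZnCl₂ plate. Catsup slows even ZHY3 through surplus cytosolic zinc, so choosing the best grower risks founding the library on an inactive clone.

TPEN restores growth, and the recovery should be plainly visible. This dose is workable but not necessarily optimal, so the rule should demand no fixed percentage. A gap narrowed only by inhibiting the control does not count. Accept a parent that shows both rescue and selective zinc sensitivity, which together are consistent with zinc transport into the cytosol.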